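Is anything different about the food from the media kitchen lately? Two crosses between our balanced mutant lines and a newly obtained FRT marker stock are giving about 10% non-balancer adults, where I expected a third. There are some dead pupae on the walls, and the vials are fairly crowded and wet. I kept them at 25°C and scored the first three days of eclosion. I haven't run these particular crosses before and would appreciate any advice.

I don't know whether the food has changed, so ask the kitchen and anyone using that batch, but my first bet is crowding plus early scoring. Wet, crowded vials kill weaker larvae and pupae and spread out eclosion, so three days can miss a slow class. Balancer flies are often the slower ones, though, so a real viability problem is also possible.

Keep scoring the existing vials until they finish, stopping by about day 18 after setup to avoid the next generation. Meanwhile, repeat with about five virgins and three males per vial, flipping every two days, and count at least 150 offspring. A folded strip of tissue pushed into wet food helps. If the ratio recovers, it was the conditions.

Check the expectation too. A third is right if both parents are balanced on the same chromosome and the double balancer class dies. If the FRT stock is homozygous, you expect half. If the parents carry different balancers that survive together, such as TM3 and TM6B, you expect a quarter.

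The next candidate is the new FRT chromosome, since both crosses share it. It could carry a harmful background mutation also present in your mutant lines, especially if all were built on the same FRT chromosome, or its marker insertion could reduce fitness by itself. Alongside the repeat, cross the FRT stock and each mutant line to your usual wild type or white stock. A shortage in one of those outcrosses points to a dominant effect from that parent, while a shortage only in mutant over FRT suggests partial failure to complement. If your balancers carry Tubby, look at the dead pupae today, since mostly long ones would identify your missing class.

If the deficit persists in uncrowded vials, try an independent marker stock with the same FRT, or clean up the chromosome by recombination. If you just need animals for clones, scaling up will do for a pilot, provided you include control clones with an unmutated FRT chromosome.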